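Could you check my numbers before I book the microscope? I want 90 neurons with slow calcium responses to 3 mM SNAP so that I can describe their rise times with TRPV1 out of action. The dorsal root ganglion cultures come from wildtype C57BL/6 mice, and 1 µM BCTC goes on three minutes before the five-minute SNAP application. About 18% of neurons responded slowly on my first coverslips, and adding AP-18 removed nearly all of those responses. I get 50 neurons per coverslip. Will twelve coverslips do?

Your neurons have working TRPV1 until three minutes before the stimulus, and that makes this an ordinary sample size calculation. Trouble can arise when the gene is deleted. Slow TRPA1 responses to SNAP may then almost vanish despite a good mustard oil response, perhaps because TRPA1 needs ongoing support from TRPV1. That effect has little replication, and results differ across labs and agonists, with lidocaine and hemin still activating many knockout cells. You would need a fresh pilot if you ever moved to knockouts.

Brief blockade largely preserves the slow component, and your AP-18 control already ties it to TRPA1. Go ahead as planned.

Divide the responders you need by your observed rate: 90/0.18 gives 500 neurons, or ten coverslips. Twelve should yield about 108 responders, which is a reasonable margin. Spread them across several mice, keep BCTC present during SNAP, and use the same threshold rule and onset cutoff throughout. Record amplitude alongside rise time. You have no lost response to restore, so no sensitizing pretreatment is needed.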